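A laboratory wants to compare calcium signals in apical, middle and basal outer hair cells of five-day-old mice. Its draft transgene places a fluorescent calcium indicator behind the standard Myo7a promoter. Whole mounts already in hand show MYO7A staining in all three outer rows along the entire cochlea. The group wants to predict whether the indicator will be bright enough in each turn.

MYO7A staining arises when antibody binds several isoforms together. At cochlear position x, approximately:

Staining(x) ∝ C(x) + A(x),

where C is canonical protein and A is the remainder. The standard promoter comes from around the canonical first exon, so:

Indicator(x) ∝ C(x).

A large sum does not imply a large C. The canonical share is about half in apical outer hair cells, a third in middle ones and nearly nothing at the base. Basal cells will therefore stain well yet make essentially no indicator. Their MYO7A probably comes from a downstream start site, although that region is not a validated promoter.

Extra founders are unlikely to change a pattern that belongs to the promoter, so replace it. Assemble CAG, a loxP-flanked stop, the indicator and polyA, and cross to an early driver such as Gfi1-Cre. Expression then no longer depends on C.

Verify this at day 5. Using identical imaging settings, score inner and outer hair cells separately in each turn, recording the positive fraction and indicator staining divided by MYO6 staining.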